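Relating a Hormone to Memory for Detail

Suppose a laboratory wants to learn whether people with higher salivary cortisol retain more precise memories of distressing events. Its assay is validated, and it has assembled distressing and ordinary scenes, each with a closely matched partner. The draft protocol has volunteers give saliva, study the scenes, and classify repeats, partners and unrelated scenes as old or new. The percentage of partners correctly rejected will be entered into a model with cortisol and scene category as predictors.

The model can address precision only if its outcome measures precision. A volunteer who remembers a scene and spots the change rejects its partner, but so does one who retrieves nothing. A cortisol association could therefore reflect forgetting. Neither confidence ratings nor careful matching of the pairs resolves this ambiguity.

Give three responses with fixed definitions: "old" for identical, "similar" for resembling a studied scene, and "new" for entirely unfamiliar. Include unrelated scenes in both categories, and calculate for each volunteer and category:

Lure discrimination = P(similar | partner) − P(similar | unrelated).

Use this outcome to test the cortisol-by-category interaction, allowing for repeated measurements. Model recognition, P(old | repeat) − P(old | unrelated), separately. Retain P(new | partner) − P(new | repeat) only for comparison with older literature, since it can favor ordinary scenes when lure discrimination favors distressing ones.

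Evidence for that reversal is limited to young adults tested immediately, so compute both indices in your own sample. Before crediting unpleasantness itself, also check independent arousal ratings for all the scenes.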